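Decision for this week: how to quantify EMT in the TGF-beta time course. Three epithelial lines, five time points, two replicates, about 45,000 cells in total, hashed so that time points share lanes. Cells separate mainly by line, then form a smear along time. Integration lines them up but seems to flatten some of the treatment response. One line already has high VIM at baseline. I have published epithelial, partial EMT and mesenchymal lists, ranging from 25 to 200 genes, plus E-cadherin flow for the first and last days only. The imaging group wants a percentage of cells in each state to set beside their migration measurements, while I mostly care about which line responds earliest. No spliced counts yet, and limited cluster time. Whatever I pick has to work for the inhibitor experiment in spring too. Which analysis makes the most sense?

Use per-cell signature scores on unintegrated expression, compared with each line's own baseline. UCell suits this because it is cheap and its scores do not depend on the other cells in the dataset. Keep integration for display and skip velocity and pseudotime, since you have real time points.

Score the epithelial, partial and mesenchymal lists separately, removing shared genes. Even then, don't label cells by whichever raw score is highest. With UCell, Scanpy or Seurat, each list has its own offset depending on how highly its genes are expressed, so one state can win everywhere. Adjusted Neighborhood Scoring (ANS) reduces this with expression-matched controls, but its scores depend on the cells included, so fixed UCell gates transfer better to spring.

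For timing, average by line, replicate and time point, then plot change from day zero, which accommodates the VIM-high line. Compare the time to half of each line's maximum change, alongside the size of that change. Show both replicates, and accept ties within a sampling interval. SERPINE1, SMAD7 and PMEPA1 will help separate early signaling from EMT itself.

For the imaging group, gate epithelial against mesenchymal scores using common thresholds anchored on clearly epithelial and mesenchymal samples, with the partial score supporting the intermediate gate. Check the endpoint fractions against E-cadherin flow, which validates only the epithelial axis, and show how percentages move with slightly different cutoffs. A mixture model is better only if you see distinct peaks.

Freeze the lists, settings and gates for spring, and hash untreated and TGF-beta-only controls alongside the inhibitors.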